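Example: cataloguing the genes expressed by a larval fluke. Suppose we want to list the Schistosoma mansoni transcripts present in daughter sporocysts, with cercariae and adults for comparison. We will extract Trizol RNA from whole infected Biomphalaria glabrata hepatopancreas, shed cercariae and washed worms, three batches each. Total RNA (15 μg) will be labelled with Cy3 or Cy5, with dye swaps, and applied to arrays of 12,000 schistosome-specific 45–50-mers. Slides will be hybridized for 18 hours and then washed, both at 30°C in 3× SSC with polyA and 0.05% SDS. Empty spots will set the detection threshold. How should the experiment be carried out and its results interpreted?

Let's follow a snail transcript. It leaves the hepatopancreas alongside the sporocyst RNA, probably as part of the majority, and is labelled just as efficiently. It then spends 18 hours meeting schistosome probes at 30°C in 3× SSC without formamide, roughly 45–55°C below the melting temperature of a perfect duplex. A conserved actin sequence, or even a short chance match, can hold it there. PolyA blocks only tail-related binding, and the equally gentle wash gives it little reason to leave.

Could this be negligible? With stringent conditions, it would mostly affect conserved genes. Here we expect widespread binding, and empty spots, having no DNA, cannot measure it. Dye swaps preserve it, while cercariae and adults carry little snail RNA, so it looks sporocyst-specific. Parasite transcripts will also stick to the wrong probes.

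As written, we would get an inflated, misleading catalogue. We should hybridize at roughly 42°C in 50% formamide, wash down to about 0.1× SSC, and set thresholds with negative-control oligonucleotides. We also need uninfected hepatopancreas processed identically, calling transcripts present only when they clearly exceed that control probe by probe. We then confirm key candidates by parasite-specific RT-PCR, remembering that host dilution makes weak or absent signals inconclusive.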